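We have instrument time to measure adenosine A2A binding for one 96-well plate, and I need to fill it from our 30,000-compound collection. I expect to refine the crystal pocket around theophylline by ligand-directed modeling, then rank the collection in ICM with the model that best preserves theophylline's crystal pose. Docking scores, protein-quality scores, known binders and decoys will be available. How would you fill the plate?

Settle the receptor first. In ICM, some refined A2A models with crystal-like poses screen worse than the starting crystal, and some with other poses screen better.

Take your best 25 by equally weighted, normalized docking and quality scores. Cluster their ligand-residue contacts, cutting where about 60% of a pair's combined contacts are unshared. Screen each cluster's leader and the crystal.

On half your binders and decoys, pick winners from equally many crystal-like models and differently posed leaders. Compare both with the crystal on the rest. Fill the plate using the crystal if it wins, the differently posed model if it wins beyond bootstrap noise, and otherwise the crystal-like model.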